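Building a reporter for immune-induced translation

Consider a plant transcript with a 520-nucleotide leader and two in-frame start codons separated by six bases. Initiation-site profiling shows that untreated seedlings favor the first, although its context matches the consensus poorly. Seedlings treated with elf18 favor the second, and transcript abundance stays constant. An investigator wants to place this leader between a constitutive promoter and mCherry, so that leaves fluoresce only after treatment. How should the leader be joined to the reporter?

The first start must become an efficient, out-of-frame decoy. A frameshift makes its product useless, but ribosomes that scan past it still translate mCherry at rest. To suppress this leak, strengthen the decoy and widen the gap together, since either change alone can leave background.

Retain the whole leader, because short fragments may not switch. Immediately before the first start, place an adenine-rich Kozak context with a purine at −3. Between the starts, add about 15 nucleotides, such as five histidine codons, and one frameshifting base. Here the gap becomes 6 + 15 + 1 = 22, which is correctly not a multiple of three. Begin mCherry at the second start, and exclude extra starts and any decoy-frame stop ahead of it.

Although a strong decoy might seem likely to abolish induction, elicited ribosomes can still bypass it, even without the native downstream coding sequence.

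These rules rest on largely qualitative evidence from one leader. Test the combined design beside frameshift-only, context-only and spacer-only versions, with and without elf18, and check background by immunoblot.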